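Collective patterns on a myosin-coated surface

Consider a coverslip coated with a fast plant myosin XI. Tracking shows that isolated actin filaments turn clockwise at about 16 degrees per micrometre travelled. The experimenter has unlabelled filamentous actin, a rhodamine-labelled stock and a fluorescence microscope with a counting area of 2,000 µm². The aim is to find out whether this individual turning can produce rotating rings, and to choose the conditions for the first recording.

Surface density is the decisive choice. Since rings develop through collisions, a heavy actin load seems sensible. However, filaments initially form streams along the direction of perfusion and must curve out of them to close a ring. Crowding appears to stabilise these streams, delaying and suppressing rings long before the surface is full. A few times too much actin can double or triple the wait and leave some fields without any rings.

1. Increase motor loading until the curvature of isolated tracks levels off. For curvature κ in degrees/µm, the corresponding circle has a diameter of 115/κ µm. A plateau at 16 gives about 7 µm, a rough lower estimate of ring size.

2. Target 15 filaments/µm², within the range of 5–20 where straight-gliding actin begins to move collectively. Start with about 2.4 µM unlabelled filamentous actin and a trace of labelled filaments. Density equals labelled count ÷ (area × labelled fraction), so with one filament in 200 labelled, this counting area should contain about 150 visible filaments. Omit methylcellulose, which can destabilise rings at 0.5% or more.

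3. Let the actin bind without ATP, wash away unbound filaments, and only then supply ATP. Introducing dense actin and ATP together favours prolonged streaming in both directions.

4. Record under low illumination for 15–20 minutes from ATP addition. Score after ten minutes, because some early rings dissolve. Slow motors may require 60–90 minutes.

5. Confirm that the rings remain in place and rotate clockwise, although about a tenth of their filaments may travel backwards. Persistent streams call for less actin and a check of the wash, whereas independent circling calls for more actin.

The target is based on limited evidence, mostly from one motor, and the lowest workable density is unknown. Run a short dilution series whenever the motor, filament length or additives change.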